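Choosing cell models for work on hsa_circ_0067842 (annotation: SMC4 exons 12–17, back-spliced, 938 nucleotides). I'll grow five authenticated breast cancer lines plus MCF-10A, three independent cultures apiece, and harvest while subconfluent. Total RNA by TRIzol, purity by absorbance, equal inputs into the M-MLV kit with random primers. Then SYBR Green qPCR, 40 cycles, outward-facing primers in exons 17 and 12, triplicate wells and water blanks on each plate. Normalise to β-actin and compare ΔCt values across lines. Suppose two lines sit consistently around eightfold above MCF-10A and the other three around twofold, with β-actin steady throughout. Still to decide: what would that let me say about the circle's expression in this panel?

I'm wondering what else could give an exon 17-to-12 product. Ordinary SMC4 mRNA and genomic DNA won't, because the primers face apart. A tandem duplication could, and wouldn't cancel against MCF-10A, but it would need to involve these particular exons in both high lines. That is much less likely than the annotated back-splice. Trans-splicing or template switching would have to supply most of the signal to explain eightfold, which also seems unlikely.

Next I ask whether the measurement errors cancel. Random priming and any rolling-circle copying act on the same molecule in every line, and steady β-actin at equal input supports the normalisation. Imperfect efficiency doesn't quite cancel, but at 90%, three cycles still means about sevenfold, so the grouping survives.

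I'd say that the circle, measured by its back-splice junction, is more abundant in all five cancer lines than in MCF-10A under these conditions, about eightfold in two and a modest twofold in three. I'd choose the high pair for knockdown and the lower lines for overexpression, confirming the product once by melt curve, sequencing and RNase R resistance. Whether the rise reflects more SMC4 transcription or more back-splicing is a separate question that doesn't affect that choice.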